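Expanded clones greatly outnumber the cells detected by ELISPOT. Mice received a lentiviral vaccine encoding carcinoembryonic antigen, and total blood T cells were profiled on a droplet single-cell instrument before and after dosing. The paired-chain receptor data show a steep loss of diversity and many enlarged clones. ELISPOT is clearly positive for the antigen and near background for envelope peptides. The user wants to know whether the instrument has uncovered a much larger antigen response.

A likely explanation is that part of the expansion has nothing to do with the insert. Empty vector can lower blood TCR diversity about as much as a vaccine. ELISPOT detects only one cytokine in response to the supplied stimuli, whereas sequencing also counts any clones responding to other particle proteins or producer-cell material. Pairing the chains does not reveal what they recognize.

To resolve this, work through the following steps, of which the first matters most.

1. Profile an empty-vector group alongside vaccinated mice, before and after every injection. Match the production process, dose, route and schedule. Include buffer-only mice if you need to isolate time and handling.

2. Subsample to equal numbers of cells. Using each clonotype's cell fraction p, find D = exp(−Σ p ln p) and each mouse's log10(D_after/D_before). Attribute only the change beyond controls to the antigen. Equal losses are compatible with successful immunization.

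3. Add up frequencies in classes bounded at 0.01%, 0.1% and 1%, merging the lowest classes if you have 10,000 cells or fewer. The share above 1% may separate the groups when D cannot. Weigh it against variation among animals.

4. Seek V/J biases and shared clonotypes that recur only with the vaccine, expecting little exact overlap. Check whether clonotypes common to all baselines stay stable, as a rough test for bystander effects.

5. Verify candidates by sequencing peptide–MHC multimer-sorted cells.

6. Restimulate cells with the whole vector preparation to catch responses that envelope peptides miss. This does not replace step 1.

A control drop of around tenfold is plausible, but that estimate comes from sparse bulk data on one platform, so measure your own. If controls are unavailable, report expansion after immunization, state that antigen and vector responses were not separated, and give the ELISPOT as a separate finding.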